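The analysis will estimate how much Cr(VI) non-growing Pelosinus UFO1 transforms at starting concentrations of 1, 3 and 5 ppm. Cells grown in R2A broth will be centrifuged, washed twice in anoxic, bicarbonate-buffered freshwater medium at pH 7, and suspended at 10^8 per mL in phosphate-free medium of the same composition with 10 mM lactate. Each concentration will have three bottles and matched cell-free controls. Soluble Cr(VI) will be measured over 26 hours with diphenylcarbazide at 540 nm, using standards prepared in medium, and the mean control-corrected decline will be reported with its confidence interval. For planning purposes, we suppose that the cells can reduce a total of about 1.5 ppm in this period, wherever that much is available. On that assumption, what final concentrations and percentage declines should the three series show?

Diphenylcarbazide measures the Cr(VI) remaining in solution, so interpreting a decline as transformation requires other losses to be small or corrected.

Passive binding to cells deserves consideration because cell-free controls cannot reveal it. At pH 7, however, Cr(VI) is present as chromate and hydrogen chromate anions, while bacterial surfaces carry a net negative charge. Substantial chromate sorption is mainly a feature of acidic conditions and much denser biomass. A suspension of 10^8 cells per mL contains roughly 30–100 mg of dry mass per litre. Removing 1.5 mg of chromium per litre would therefore require binding of roughly 15–50 mg per gram, which is implausible at neutral pH among competing anions. Even 1 mg per gram would remove only about 0.03–0.1 ppm.

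Chemical reduction by the medium or by residual broth is another possibility. Lactate reacts very slowly with chromate at neutral pH, and the matched controls account for that loss. Two washes should leave far too little R2A to reduce 1.5 ppm, which is about 29 µM chromium. Meanwhile, 10 mM lactate provides a large excess of electron donor for the cells. Neither risk materially changes the calculation, so the expected loss is the smaller of 1.5 ppm and the amount supplied.

On the stated assumption, the 1 ppm series should finish near zero, or below the detection limit, for a decline of about 100%. The 3 ppm series should finish near 1.5 ppm, a 50% decline, and the 5 ppm series near 3.5 ppm, a 30% decline. Controls should stay close to their starting values. The lower percentage at 5 ppm than at 3 ppm reflects the same absolute reduction, while the 1 ppm series exhausts its Cr(VI) and gives only a lower bound on capacity.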